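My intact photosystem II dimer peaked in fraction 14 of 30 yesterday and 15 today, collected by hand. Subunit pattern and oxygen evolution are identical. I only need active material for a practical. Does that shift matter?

No, a shift of one fraction in thirty is normal with hand collection. Small differences in drop size, where you started collecting or how the gradient or column was set up will do that, and a peak near the boundary between two tubes can fall either way. With the same subunit pattern and oxygen evolution, both preparations are fine for your practical.

Choose fractions by the green colour or chlorophyll reading each time, and pool the best two or three. If the practical is more than a day or so away, snap freeze single-use aliquots in your usual storage buffer with cryoprotectant, such as 25% glycerol, and keep them at −80 °C. Thaw one beforehand to check the rate the students should expect, and keep their samples on ice in the dark until use.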